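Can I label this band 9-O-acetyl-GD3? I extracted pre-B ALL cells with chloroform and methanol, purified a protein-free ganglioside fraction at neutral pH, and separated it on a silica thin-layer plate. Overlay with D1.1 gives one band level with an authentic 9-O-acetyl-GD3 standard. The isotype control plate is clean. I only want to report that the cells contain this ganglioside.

Yes, the usual reading holds. D1.1 becomes ambiguous when you stain cells or blot whole lysates, because it also binds glycoproteins, including a band near 100 kDa attributed to sialylated nucleolin. You loaded a protein-free ganglioside fraction, so those molecules cannot account for your signal. Antibody binding and migration alongside the authentic standard, with a clean control, are the normal evidence for this assignment. Label the band 9-O-acetyl-GD3, show the standard next to it, and state in the legend that you identified it by thin-layer immuno-overlay.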